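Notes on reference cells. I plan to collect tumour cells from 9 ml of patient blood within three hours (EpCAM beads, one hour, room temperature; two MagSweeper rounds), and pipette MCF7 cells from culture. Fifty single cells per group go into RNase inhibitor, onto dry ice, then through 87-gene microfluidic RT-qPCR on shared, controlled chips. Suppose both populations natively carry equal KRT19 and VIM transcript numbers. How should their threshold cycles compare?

Only the patient cells go through beads and magnets, so my first thought is that I might measure the isolation itself. An hour of binding followed by capture and shear could induce fast stress genes such as FOS or the heat shock genes. To move KRT19 or VIM by one cycle, however, handling would have to double or halve the transcript pool. Both encode structural proteins and have fairly stable messages, typically lasting many hours, and room temperature slows both synthesis and decay. Over these few hours I would expect, roughly, a fraction of a cycle at most, which is small beside the usual spread between single cells.

I also wonder whether the blood-derived cells will be intact. A dying cell could lose RNA and read late, while a stray leukocyte could add VIM. Either could distort an individual well, but a large share of the fifty would have to be affected to move the median much. Prompt processing, two capture rounds and single-cell picking limit this, and housekeeping genes and CD45 would reveal such wells. After picking, both groups share the same freezing, chemistry and chips.

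I therefore expect the two groups to have about the same threshold cycles for KRT19, and likewise for VIM, with overlapping distributions and medians probably within about a cycle. MCF7 cells carry abundant KRT19 and little VIM, so equal native numbers should mean early KRT19 signals and late or sometimes absent VIM signals in both groups.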